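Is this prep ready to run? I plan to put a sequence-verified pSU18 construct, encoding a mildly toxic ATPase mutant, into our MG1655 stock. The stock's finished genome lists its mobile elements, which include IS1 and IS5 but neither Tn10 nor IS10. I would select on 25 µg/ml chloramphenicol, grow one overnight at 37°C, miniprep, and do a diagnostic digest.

Best answer: You are amplifying something that hurts its carrier, and that lets better-coping variants multiply at the original's expense. In this vector family, routine chloramphenicol can favour plasmids with IS10 inserted ahead of cat, which adds 1.3 kb to the backbone and probably strengthens resistance. That is why people drop to about 10 µg/ml for difficult inserts.

But the variant has to arise before it can spread, and this one needs a copy of IS10 already in the cell. Neither your host nor your plasmid supplies one. Go ahead at 25 µg/ml, with the ordinary digest you planned.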